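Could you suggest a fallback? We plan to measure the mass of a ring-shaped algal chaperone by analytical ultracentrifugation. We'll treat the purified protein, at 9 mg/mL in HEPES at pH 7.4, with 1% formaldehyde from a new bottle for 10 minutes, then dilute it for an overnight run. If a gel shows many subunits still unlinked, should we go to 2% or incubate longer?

Most people would blame stale fixative, but your bottle will be new. I would look instead at using a preservative to hold the very structure you want to measure. Material can rearrange while it is being set, even as your test of success looks good. In sea urchin embryos, routine fixatives lose the fine projections that carry most of one signalling protein, yet the correct tissue still stains convincingly.

A well-linked gel sample could reassure you just as falsely, since damaged or joined rings also give heavy bands. I suspect that your mass would read high, though the evidence comes from X-ray scattering of other proteins.

Take neither step. Even 1% formaldehyde, routine for cells, can aggregate purified proteins and break up their ordered assemblies within 10 minutes. Switch to BS³, which at 1-10 mM leaves their scattering essentially unchanged for up to an hour. Start with 1 mM, freshly dissolved, for 30 minutes, and quench with 20-50 mM Tris, pH 8. Raise the dose within that range if linkage is poor. Then compare treated and untreated protein by scattering, before dilution, and accept only a condition that shows no added large material.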